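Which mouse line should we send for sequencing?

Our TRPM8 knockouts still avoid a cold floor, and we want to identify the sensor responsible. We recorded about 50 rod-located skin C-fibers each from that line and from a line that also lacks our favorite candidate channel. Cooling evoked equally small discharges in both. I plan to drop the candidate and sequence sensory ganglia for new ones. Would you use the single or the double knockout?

Fifty mechanically located units can easily contain no member of a rare, strongly cold-responsive class, even a mechanosensitive one. Zero among n is compatible with a share of about 3/n, so your candidate could drive up to 6% of fibers. Settle that before choosing a line.

Search both lines and wild types with ice. Keep the skin at 33–35°C under rapid perfusion, since cooler holding temperatures can hide warm-threshold fibers. While recording each C-fiber filament, sweep a 1 cm³ cube slowly above the corium without making contact. When you hear an immediate burst that stops after withdrawal, ring the field, confirm one unit, rewarm it, cool to about 7°C over a minute, and check mechanosensitivity.

Screen at least 100 filaments per knockout, counting negatives in the denominator. Compare firing strength within each search method, and reserve your rod data for percent responders.

If strong responders appear only when your candidate is present, keep it and confirm with a blocker, as the counts will be small. If they persist without it, sequencing the double knockout makes sense.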